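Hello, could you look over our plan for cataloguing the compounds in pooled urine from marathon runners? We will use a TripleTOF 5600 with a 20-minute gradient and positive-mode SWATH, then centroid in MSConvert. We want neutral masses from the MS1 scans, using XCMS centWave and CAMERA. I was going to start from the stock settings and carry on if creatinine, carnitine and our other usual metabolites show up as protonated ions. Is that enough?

Those ions can show up while annotation fails. On your instrument, the stock prefilter throws away most adducts and fragments, which CAMERA needs as evidence, so expect no mass for at least half of what you detect.

First, put `prefilter = c(0, 0)` in `CentWaveParam`, as this makes the biggest difference. Next, reduce the correlation threshold in `groupCorr` so that fewer related ions get split apart. Its ideal value is still an open question. Finally, take about ten familiar metabolites, some faint or early-eluting, and proceed when they keep their companion ions and receive the right masses.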